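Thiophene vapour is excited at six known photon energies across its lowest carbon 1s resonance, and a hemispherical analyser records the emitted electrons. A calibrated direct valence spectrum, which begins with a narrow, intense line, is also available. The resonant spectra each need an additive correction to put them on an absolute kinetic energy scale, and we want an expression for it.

Energy conservation places a level of binding energy BE_ref at hν − BE_ref. If it appears at KE_ref, the correction is Δ = (hν − BE_ref) − KE_ref.

Both numbers must describe the same feature. However, nuclei move before the core hole decays, reweighting vibrational lines and sometimes obscuring even a dominant origin. Mistaking a level with vibrational energy ε for that origin inflates Δ by ε, typically tenths of an eV.

Stability therefore outranks sharpness. Overlay resonant and direct bands at matched resolution for every photon energy. Use the least altered isolated band's prominent peak, reading BE_ref from the direct spectrum.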